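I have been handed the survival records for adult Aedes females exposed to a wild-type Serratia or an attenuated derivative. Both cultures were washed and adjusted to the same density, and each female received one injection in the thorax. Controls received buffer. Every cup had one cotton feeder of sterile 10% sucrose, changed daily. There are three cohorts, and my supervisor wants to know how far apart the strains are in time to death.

Survival partly measures water restriction when a dense bacterial suspension is all that mosquitoes have to drink. That burden can differ between strains, which would call for a separate water feeder and matched cups without one. These bacteria went in by needle, though, and every female had clean sucrose, which also supplies water. Nothing about drinking put the infected groups at a disadvantage, so I need no extra cups. I will plot the curves, report the medians and compare the strains as usual, in a survival model that accounts for cup and cohort.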